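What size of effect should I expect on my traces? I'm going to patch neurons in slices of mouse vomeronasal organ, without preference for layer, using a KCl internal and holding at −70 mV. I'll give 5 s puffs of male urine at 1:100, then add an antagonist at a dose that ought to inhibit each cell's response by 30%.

People often fear that a low-chloride pipette will suppress the inward current, but your KCl internal avoids that.

You have specified the effect as a percentage, whereas your rig's noise comes in absolute units. Whenever that is so, convert the one into the other, because a respectable percentage of very little may be invisible.

Even with KCl, expect just 2–4 pA from urine. Your antagonist would remove about 1 pA, so the traces will look much alike even if it works perfectly.

For an effect you can see, switch to 17β-estradiol 3,17-disulfate (E1050), diluted to 10 nM on the day with vehicle matched. Patch apically and allow time for searching, as only about one cell in eight responds at best. Plan on 500 pA in those cells, falling to about 350 pA with 30% inhibition. This large response is unexplained and comes from one laboratory, so verify it with your animals and internal first.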